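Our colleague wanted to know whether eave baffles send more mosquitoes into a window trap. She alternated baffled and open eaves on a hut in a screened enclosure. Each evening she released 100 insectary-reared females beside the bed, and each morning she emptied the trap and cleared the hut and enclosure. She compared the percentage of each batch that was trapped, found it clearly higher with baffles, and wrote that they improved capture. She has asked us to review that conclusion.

Her reading is sound. Trap percentages can mislead when wild mosquitoes must find their own way in, because baffles may keep some out, lowering the room count and raising the trap's share with no extra capture. Here, every batch started indoors and had the same size, so a higher percentage means more mosquitoes trapped. She should report the comparison as planned, with a confidence interval that treats nights as replicates. Findings on baffles differ among laboratories, so she should check trap and room counts in the field before extending the claim to wild populations.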